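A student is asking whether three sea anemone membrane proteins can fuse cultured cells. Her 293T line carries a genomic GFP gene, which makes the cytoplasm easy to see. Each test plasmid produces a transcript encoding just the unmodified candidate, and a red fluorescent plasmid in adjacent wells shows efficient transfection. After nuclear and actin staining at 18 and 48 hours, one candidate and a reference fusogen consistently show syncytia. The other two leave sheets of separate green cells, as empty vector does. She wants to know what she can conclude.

Score the first candidate as fusogenic, and report no detectable fusion for the other two under these conditions. This follows from the events needed to produce a syncytium.

First, DNA must enter the cells, which the red wells support. Second, the cells must be capable of fusing, which the reference fusogen establishes. Third, enough working candidate protein must reach the surface. A weak fusogen presumably has little margin at this step, so additions to its construct can matter. A tag can disturb the protein, and a downstream IRES-GFP cassette can conceal its activity, possibly by lowering expression while GFP still glows. That mechanism is unproven, but negatives from such constructs warrant retesting with the untagged coding sequence alone.

Here the green signal comes from the cells' genome, and each candidate has its transcript to itself. There is no addition to remove, so the ordinary comparison with empty vector stands. The two proteins may be inactive in these cells, poorly expressed or retained internally, and checks of expression and surface delivery can help separate those explanations.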